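Dear student,

Two measurements can agree simply because one fault controls both. A fluorescent reporter sometimes retains a fragment of the protein it replaces. The antibody chosen to validate it then binds that fragment, so stain and glow coincide even in the wrong cells. Only an independent marker can tell whether the pattern is faithful.

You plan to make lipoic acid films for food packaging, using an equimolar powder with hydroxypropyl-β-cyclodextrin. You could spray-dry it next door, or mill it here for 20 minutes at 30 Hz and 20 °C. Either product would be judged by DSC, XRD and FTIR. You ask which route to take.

Your tests also have a common dependence, so their agreement could be automatic. Just as the fragment guarantees overlap, losing the crystal can satisfy all three, whether or not the molecule survives. You might blame weak films on the polymer when the powder was short of acid.

I would spray-dry. Even this short, cooled milling can cost about 40% while mimicking complexation, probably through heat and shear where the balls strike. Dissolve 1 g of total solids in 50 mL of water at 40 °C, cyclodextrin first, and use a 120 °C inlet and 54 °C outlet. Expect little loss, but measure intact acid by HPLC before interpreting the traces or loading any film.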